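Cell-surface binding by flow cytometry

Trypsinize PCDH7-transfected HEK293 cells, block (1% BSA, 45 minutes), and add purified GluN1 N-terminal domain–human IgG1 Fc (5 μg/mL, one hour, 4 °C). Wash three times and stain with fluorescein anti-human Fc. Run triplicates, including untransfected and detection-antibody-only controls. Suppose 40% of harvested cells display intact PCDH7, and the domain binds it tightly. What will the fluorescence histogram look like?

Expect two populations on a logarithmic fluorescence axis. About 60% of cells will form a dim peak overlapping the controls, and about 40% will form a brighter, broader peak or shoulder. Both controls should give a single dim peak.

The bright cells carry PCDH7, which captures the Fc fusion and hence the fluorescein antibody. At 5 μg/mL, the dimeric fusion is roughly 30–40 nM, enough for substantial occupancy by a tight binder, and its two binding domains help it survive washing. Incubation at 4 °C limits internalization, while HEK293 cells lack conventional Fc receptors, keeping background low. Expression varies widely between transfected cells, which explains the breadth of the positive population.

Trypsin can cleave cadherin ectodomains, so the harvest might seem a concern. Here, though, the 40% refers to cells that still display intact protein after harvesting, so any loss is already counted.

A gate set on untransfected cells should give close to 40% positive in each replicate, or slightly less if the weakest expressers overlap the background.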